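A membrane biochemist would naturally assume that it makes no difference which of two fusing vesicle populations carries which fluorescent probe. Yet reversing the labels can greatly change the signal, possibly in part because dye moves without fusion. Replicates miss this, and neither arrangement is necessarily right.

An immunologist might similarly trust antibody potency measured in one group of rabbits, although the same vaccine can perform differently in the next group, for unknown reasons. Both researchers have replicated within a fixed arrangement whose own influence goes unmeasured.

**Exercise**

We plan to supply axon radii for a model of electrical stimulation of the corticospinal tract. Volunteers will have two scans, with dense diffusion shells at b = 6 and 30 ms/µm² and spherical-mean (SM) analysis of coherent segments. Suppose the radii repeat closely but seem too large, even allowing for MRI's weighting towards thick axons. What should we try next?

**Solution**

Every number has come through a single estimator, and further repeats would inherit whatever it misattributes. SM stands where the one labelling arrangement or rabbit group stood. Signal from other cells could be inflating the radii, making our modelled fibres too easy to excite.

The immunologist needs new animals, but our version of the label swap is already in the data. Spherical variance (SV) gives a second radius, which must equal the first if a single axonal compartment produces the signal. Resist adopting it merely because it is smaller and also repeatable. Cell bodies cancel from SV, but simulations show glial processes raising both radii, generally SM faster.

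Fit harmonics through order six with a Rician likelihood, and average SM and SV within segments to a signal-to-noise ratio near 100. Test paired radius differences, then sweep parallel diffusivity across 2.0–2.6 µm²/ms. A gap that closes only at implausible values suggests unmodelled signal, possibly glial. In that event, report both as effective MR radii and enter neither in the model as anatomical axon size.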